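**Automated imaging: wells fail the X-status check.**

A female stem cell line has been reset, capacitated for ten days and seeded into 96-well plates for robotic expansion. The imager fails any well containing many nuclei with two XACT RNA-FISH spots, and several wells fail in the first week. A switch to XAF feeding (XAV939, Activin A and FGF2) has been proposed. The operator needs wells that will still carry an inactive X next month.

**Cause.** The scoring rule is unsuitable. A newly inactivated X can keep expressing XACT, so two spots do not establish that silencing has eroded.

**Remedy.** Above all, load the feeder with E8. Although XAF prolongs the Wnt inhibition of capacitation, it does not protect the inactive X. XIST can vanish within about seven weeks in XAF while persisting in E8.

Next, add XIST RNA-FISH and H3K27me3 immunostaining to the imaging run. Classify nuclei with overlapping XIST and H3K27me3 domains as having an inactive X, whatever their XACT count. Classify those lacking both domains and showing biallelic XACT as eroded. Do not substitute XACT levels in well lysates, because these can fall as erosion spreads.

Freeze early stocks, and image sister plates now, near week three and at harvest. E8 neither prevents erosion indefinitely nor reverses it, so finish promptly and thaw fresh cells if the eroded share keeps climbing.

Support for this medium choice is thin. Check it on your platform by dividing one capacitated batch between the feeds and following the eroded fraction.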